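Calcein staining is used to follow bone mineralization in living zebrafish. On the lower jaw, the dye also enters dead cells capping small skin spikes. An outline drawn around the jaw includes both, so when the caps fall off and regrow, the bone seems to lose and regain mineral.

We tell users about this because a label's familiar name lists only the target it is known for. Each new specimen may hold others.

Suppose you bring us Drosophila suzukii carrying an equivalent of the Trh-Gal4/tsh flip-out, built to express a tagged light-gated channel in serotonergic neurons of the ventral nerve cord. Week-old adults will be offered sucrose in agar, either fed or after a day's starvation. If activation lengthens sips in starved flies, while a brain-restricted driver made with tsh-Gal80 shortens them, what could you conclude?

Your anatomical claim would rest on gene expression, in an animal where its boundaries haven't been mapped. Unlisted cells that meet the rule respond along with the listed ones. The intersection is your dye, the cord your bone, and any labelled brain neurons your skin caps. You could thus report a cord circuit for something the brain does. Opposite results from the two drivers wouldn't exclude this, since a few brain cells can act against the wider population.

In D. melanogaster, the flip-out also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells match sugar-responsive neurons in position. Longer sips there must be attributed to cord, SEL and PLP combined. For suzukii this is a suspicion, so book confocal time and inspect both clusters in several test flies, staining for the channel and serotonin. Conclude that the whole labelled population lengthens sips, and list its members. To go further, activate SEL cells selectively, or remove the brain expression and retest.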